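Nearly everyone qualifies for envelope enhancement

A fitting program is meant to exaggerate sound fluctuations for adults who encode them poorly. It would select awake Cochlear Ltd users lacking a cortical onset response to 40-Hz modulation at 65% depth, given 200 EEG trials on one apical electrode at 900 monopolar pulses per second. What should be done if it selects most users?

Rescore the same trials for modulation-locked activity, testing complex 40-Hz Fourier coefficients with Hotelling's T². Most adults stimulated like this show it at 50–75% depth while usually lacking onset responses, so the program overselects.

Exclude implant artifact individually. Interpolate across pulses, choose the opposite mastoid against Cz, and record full-depth modulation at 34, 37, 40 and 43 Hz. Unwrapped phase-lag slope, in degrees per hertz, divided by 360 should give 0.030–0.050 seconds, whereas artifact gives roughly zero.

Credit either neural response as encoding, and assess the remaining users behaviorally before enabling enhancement.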